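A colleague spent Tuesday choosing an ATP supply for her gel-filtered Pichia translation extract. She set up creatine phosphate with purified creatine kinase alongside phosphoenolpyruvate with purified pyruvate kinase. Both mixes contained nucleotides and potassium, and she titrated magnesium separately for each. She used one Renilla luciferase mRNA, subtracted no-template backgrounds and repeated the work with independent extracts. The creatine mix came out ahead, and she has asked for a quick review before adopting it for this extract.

Her choice is sound. The thing to check with filtered extract is whether either candidate relies on the extract's own glycolytic pathway. A fuel such as fructose-1,6-bisphosphate does, and it can look misleadingly weak because filtration probably removes small molecules needed along the way. Rejecting that fuel would call for a test in unfiltered lysate first.

Phosphoenolpyruvate is a glycolytic intermediate, but she supplied purified pyruvate kinase with it. That enzyme transfers phosphate directly to ADP in a single step, using magnesium and potassium already in her mix. Both candidates are therefore self-contained, and neither depends on native cofactors lost on the column. There is no reason to remake the extract for this decision.

The ordinary requirements are also met. A shared reporter makes the signals comparable, separate titrations allow for different magnesium binding by the substrates, and independent extracts guard against a lucky batch. She should record the paired, background-corrected signals and their spread, write the best magnesium concentration into her protocol, and proceed with creatine phosphate and creatine kinase.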